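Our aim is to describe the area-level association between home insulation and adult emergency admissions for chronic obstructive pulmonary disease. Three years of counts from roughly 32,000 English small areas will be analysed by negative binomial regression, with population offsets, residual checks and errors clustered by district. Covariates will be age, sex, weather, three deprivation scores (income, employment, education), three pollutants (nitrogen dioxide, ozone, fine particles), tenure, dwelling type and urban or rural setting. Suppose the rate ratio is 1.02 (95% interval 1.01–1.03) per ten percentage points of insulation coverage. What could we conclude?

The regression estimates the insulation coefficient from the variation in coverage that remains after the covariates are accounted for. The deprivation scores overlap heavily, as do the pollutants, so their individual coefficients may be unstable. Their joint adjustment can still be well determined, and it is all we need from them. Collinearity would cost us precision for insulation if the covariates together predicted coverage almost completely, but that would appear as a wide interval. With roughly 32,000 areas and a clustered interval of 1.01–1.03, there is evidently enough independent variation.

We would conclude that, among areas alike in the measured characteristics, ten percentage points more insulation coverage is associated with an approximately 2% higher rate of adult emergency admissions for chronic obstructive pulmonary disease, with 1% to 3% compatible with the data. This is a small, precisely estimated positive association, and it meets our descriptive aim. It applies to areas, and does not establish that insulating a home raises its occupants' risk.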